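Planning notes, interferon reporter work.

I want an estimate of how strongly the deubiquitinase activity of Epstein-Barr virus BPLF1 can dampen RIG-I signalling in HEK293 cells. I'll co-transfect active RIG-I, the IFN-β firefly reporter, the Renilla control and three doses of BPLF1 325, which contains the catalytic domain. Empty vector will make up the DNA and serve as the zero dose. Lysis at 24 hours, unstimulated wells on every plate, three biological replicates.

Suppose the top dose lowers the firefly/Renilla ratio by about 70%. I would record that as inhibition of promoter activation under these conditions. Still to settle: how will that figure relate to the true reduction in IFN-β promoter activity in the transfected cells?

Your ratio comes only from cells that took up DNA, and co-transfected plasmids mostly enter the same cells. Untransfected cells therefore do not dilute the effect, and reporter-positive cells lacking BPLF1 should be a small minority at the top dose.

The denominator could move if BPLF1 affects Renilla expression. General changes in expression largely cancel, however, and even a Renilla-specific shift of 20% either way would put the true reduction at roughly 64–76%. Creating your whole effect would require Renilla to rise more than threefold, which is unlikely and would be obvious in the raw counts.

The fragment might also differ from full-length BPLF1 in localisation or substrate access. That limits extrapolation to infection, but it does not distort your measurement of what this construct does in these cells.

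I would take about 70% as a reasonable estimate of the true reduction in reporter promoter activity, averaged over the transfected cells and weighted towards the hours before lysis. No correction for transfection efficiency is needed. Subtracting the unstimulated baseline changes little if induction is strong: at 30-fold induction, 70% becomes about 72%. Record it as inhibition by BPLF1 325, and add a catalytically inactive mutant to assign it specifically to deubiquitinase activity.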